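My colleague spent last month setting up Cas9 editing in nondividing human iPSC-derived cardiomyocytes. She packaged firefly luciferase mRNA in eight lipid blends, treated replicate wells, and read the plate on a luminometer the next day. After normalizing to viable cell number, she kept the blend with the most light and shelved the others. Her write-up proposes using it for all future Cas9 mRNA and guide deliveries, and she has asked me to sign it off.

My review is that the assay confirms delivery, but shelving seven blends was premature. Luciferase has the same limitation as GFP: it reports expression of a single transcript much shorter than Cas9 mRNA, with no guide required. Particles may package, protect or release these cargoes differently. Whatever the mechanism, a severalfold reporter advantage can coexist with markedly worse editing, and normalizing to cell number cannot correct for that. The evidence is limited and comes from neurons, so her own cells must settle the order.

She should bring back the tolerated blends, including weak emitters with different compositions, and fill each with equal masses of Cas9 mRNA and the same modified guide. Each needs at least three wells at a common dose and three at a lower one, where saturation is less likely to conceal differences. She should sequence all conditions at about two weeks and compare ratios of mean indel fractions beside viability. I will sign off once the best editor holds up in a second particle preparation and differentiation. Any later change of cargo will need its own test.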